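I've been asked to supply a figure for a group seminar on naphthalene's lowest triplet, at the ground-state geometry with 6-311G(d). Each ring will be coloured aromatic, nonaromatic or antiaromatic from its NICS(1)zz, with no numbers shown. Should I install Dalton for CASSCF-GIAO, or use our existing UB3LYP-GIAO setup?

Either way I'd be classifying from one approximation, and convergence can't tell me what another would say. That matters when the gap between methods is enough to carry a value across a category boundary. UB3LYP does exaggerate triplet antiaromaticity in small acenes, by about 10–30 ppm relative to full π-space CASSCF, and can make anthracene's nonaromatic outer rings look antiaromatic.

But a wrong label needs a ring near the boundary. Triplet naphthalene's rings are tens of ppm above zero even with CASSCF, and clearly antiaromatic rings keep their label. My figure shows nothing else.

I'll use UB3LYP-GIAO, take −σzz at 1 Å above each ring centre with z perpendicular to the plane, and colour both rings antiaromatic.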